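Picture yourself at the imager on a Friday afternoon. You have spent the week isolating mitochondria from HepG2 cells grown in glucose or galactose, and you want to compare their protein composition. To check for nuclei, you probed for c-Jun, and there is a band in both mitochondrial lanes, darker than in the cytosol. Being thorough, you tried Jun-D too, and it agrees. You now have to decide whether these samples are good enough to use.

Most of us would declare them contaminated and go back to the centrifuge, but that assumes these two proteins are found only in nuclei. In HepG2 cells, both also reside in mitochondria, where they bind mitochondrial DNA. Clean organelles can give you exactly this picture, and the second antibody adds no assurance because it shares the weakness of the first. Nor can you subtract a normal background, since nobody has established what that would be.

So the decision that matters is your choice of marker. Get an antibody to histone H3, part of the structure of nuclear chromatin. Pair it with VDAC1 for mitochondria and tubulin for cytosol. Resist borrowing some other transcription factor from the freezer, because several, including RelA and STAT3, have been reported in mitochondria too.

The bench work is simple. Bring the nuclei down at about 720 × g for seven minutes. Lift off the top seventy percent of the supernatant, leaving the rest behind, and give it twelve minutes at 10,000 × g. Put an equal amount of every fraction on the gel, fifteen to twenty micrograms. H3 is small, about seventeen kilodaltons, so keep that blue front on the gel and reach for the 0.2 micron membrane.

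Now, where do you look first? You look at the nuclear lane, because you need to see plenty of H3 there before trusting its absence anywhere else. Then expose for longer and examine the mitochondria. If VDAC1 is enriched, tubulin is faint and you can scarcely find H3, use the samples, Jun bands and all. If H3 stands out, repeat the first spin or ease up on the pestle.

Keep two limits in mind. You have not tested for other organelles, such as endoplasmic reticulum. And Jun proteins may behave differently in other cell types, so compare any replacement marker with H3 in the cells you actually grow.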